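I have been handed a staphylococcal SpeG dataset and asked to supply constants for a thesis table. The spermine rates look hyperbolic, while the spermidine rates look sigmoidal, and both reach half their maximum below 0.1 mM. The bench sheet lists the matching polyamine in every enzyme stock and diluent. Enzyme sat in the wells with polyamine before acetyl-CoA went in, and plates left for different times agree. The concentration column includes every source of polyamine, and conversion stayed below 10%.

Do I have a reason to distrust the bend in the spermidine curve? I would if the enzyme had been diluted in plain buffer and added last. SpeG has an allosteric polyamine site between its subunits, and starting without polyamine can give low turnover, millimolar half-saturation, and exaggerated cooperativity.

The bench sheet rules that out. Polyamine was present throughout, acetyl-CoA started the reaction, and extra waiting changed nothing. Hyperbolic spermine kinetics also fit with properly primed enzyme, which can retain a Hill coefficient near 2 for spermidine. I can analyze these plates as they stand.

I will subtract the enzyme-free blanks, convert the signals to rates, and fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ). Here S is polyamine concentration, K is its half-saturating value, and n is the Hill coefficient. For each substrate I will compare that fit with one fixing n at 1. If spermidine needs the larger n, I will report positive kinetic cooperativity. The table will give K, n, and turnover per monomer with uncertainties, plus the order of addition.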